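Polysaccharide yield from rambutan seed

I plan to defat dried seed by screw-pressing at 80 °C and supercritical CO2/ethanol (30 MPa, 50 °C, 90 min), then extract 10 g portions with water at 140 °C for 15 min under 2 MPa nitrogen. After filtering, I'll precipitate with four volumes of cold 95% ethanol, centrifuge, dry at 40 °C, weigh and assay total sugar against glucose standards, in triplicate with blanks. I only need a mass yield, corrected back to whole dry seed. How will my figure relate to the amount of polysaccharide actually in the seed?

Let's ride along with a polysaccharide chain, which in rambutan seed is most likely starch packed in a granule, or otherwise part of a cell wall. First we are squeezed at 80 °C with very little water, then bathed in CO2 and ethanol at 50 °C. The fat leaves, but we dissolve in neither solvent. Could we be broken? Shear may nick some chains, but to vanish from a mass yield we must become sugars or short oligomers that stay soluble in about 76% ethanol. These mild, nearly dry steps come nowhere near that, and a chain cut in half still precipitates and weighs the same.

Next we spend 15 minutes in water at 140 °C. As starch, we gelatinise and largely disperse, with limited hydrolysis. As pectin or loosely held hemicellulose, we partly dissolve. As cellulose or tightly bound wall material, we stay put and are discarded at the filter. Swollen granule remnants stay there too, along with any amylose that reassociates while the extract cools, so prompt, warm filtration helps. These losses should far exceed anything caused by defatting.

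Then ethanol brings us down, along with some protein, minerals and phenolics, and drying at 40 °C leaves some bound water. These inflate the weight, but would have to outweigh all the polysaccharide left behind to make it an overestimate of the seed's total. That is less likely in a starchy seed, where much of the protein should coagulate on heating. The sugar assay will show approximately how much of the pellet is carbohydrate.

So the plan gives us a sound yield of crude, hot-water-extractable polysaccharide, probably mostly starch, which will likely fall below the seed's total polysaccharide while somewhat overstating the pure polysaccharide recovered. We calculate it as pellet mass divided by dry portion mass, multiplied by the ratio of dry defatted meal to original dry seed. Multiplying again by the pellet's glucose-equivalent fraction and by 0.9 gives an approximate purity-corrected yield. No correction for chain breakage during defatting is needed.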